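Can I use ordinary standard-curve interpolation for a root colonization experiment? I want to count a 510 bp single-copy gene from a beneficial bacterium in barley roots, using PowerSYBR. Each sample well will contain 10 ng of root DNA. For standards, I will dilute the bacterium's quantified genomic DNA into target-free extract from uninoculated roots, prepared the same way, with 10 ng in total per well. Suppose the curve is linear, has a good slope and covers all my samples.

Yes, interpolate as usual. The situation in which a good slope misleads with long PowerSYBR amplicons is one where the standards contain very little total DNA and the samples contain a lot. Plasmid diluted in water is the typical example. Those DNA-poor wells amplify less efficiently, so the DNA-rich samples come out too high, and adding carrier DNA to the mix largely closes the efficiency gap.

Your standards are diluted into root extract, with 10 ng in every well. Even the most dilute point therefore has the same amount and kind of background DNA as an unknown. Having few target copies does not create the problem, because it is total DNA that counts. Whatever that background does in the reaction, it does for standards and samples alike, and you have no need for carrier.

Fit Cq against log10 copies, then calculate each unknown as 10^((Cq − intercept)/slope). Scale by the fraction of the extract that went into the well, divide by the root mass extracted, and report copies per gram.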